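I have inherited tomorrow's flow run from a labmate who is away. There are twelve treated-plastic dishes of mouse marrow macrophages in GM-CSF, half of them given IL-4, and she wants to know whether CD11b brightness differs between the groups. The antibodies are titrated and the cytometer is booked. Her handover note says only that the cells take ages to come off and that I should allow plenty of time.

I am tempted to leave them in warm Accutase, but that can dim CD11b, and I cannot assume both groups would dim equally. I will allow ten minutes at room temperature, move the loose cells into cold medium with 10% serum, then gently scrape and pool whatever remains. Stubborn cells get no extra heat or time. The evidence is thin, so I will also scrape parallel dishes after 15 minutes in EDTA on ice. If live Accutase-harvested cells are dimmer beyond replicate variation, I will cut the digestion time or use EDTA.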